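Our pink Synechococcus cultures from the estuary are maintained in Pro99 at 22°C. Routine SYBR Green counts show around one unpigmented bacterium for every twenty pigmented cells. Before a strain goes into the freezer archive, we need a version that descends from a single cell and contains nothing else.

1. Embed 100,000 live Alteromonas per mL in 0.3% agarose medium, because lone cyanobacteria often need helpers.
2. Overlay a 0.2 µm filter just before spotting. It passes chemicals but blocks bacteria, which can swim through ordinary pour plates.
3. Spot 10 µL drops at 125 cells/mL, so that founders land separately.
4. **Dry the spots completely** in sterile airflow, since moisture lets contaminants spread.
5. Incubate for four to six weeks. About 1.25 colonies per spot supports single-cell origin.
6. Screen picks with marine broth and SYBR staining, because some remain contaminated.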